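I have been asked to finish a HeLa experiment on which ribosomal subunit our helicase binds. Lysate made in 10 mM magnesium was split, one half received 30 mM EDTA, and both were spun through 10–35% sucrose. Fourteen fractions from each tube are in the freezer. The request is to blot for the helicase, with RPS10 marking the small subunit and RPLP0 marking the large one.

First I will extract RNA from part of every fraction and place the subunits by 18S and 28S rRNA, separately for each tube. This much EDTA appears to strip essentially all RPS10 from the small subunit, so I expect its band at the top, away from 18S. Some RPLP0 will leave the large subunit too. Helicase running with RPS10 would therefore be no evidence of binding. I will blot all fourteen fractions beside input and trust only markers that follow their rRNA. The RPS10 evidence is limited, so that alignment also checks it in our lysate.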